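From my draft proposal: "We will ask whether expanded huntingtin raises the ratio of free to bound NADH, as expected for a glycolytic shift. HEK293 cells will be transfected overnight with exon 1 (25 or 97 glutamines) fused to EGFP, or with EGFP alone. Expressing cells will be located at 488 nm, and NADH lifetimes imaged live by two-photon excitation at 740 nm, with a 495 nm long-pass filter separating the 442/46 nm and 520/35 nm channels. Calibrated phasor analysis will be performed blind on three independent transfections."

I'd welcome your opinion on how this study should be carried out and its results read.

The design is sound and can be run as written, with NADH phasors taken from the 442/46 nm channel.

EGFP is excited somewhat at 740 nm, and its long lifetime could mimic bound NADH if it leaked through. However, that channel passes about 419–465 nm, where EGFP emission is negligible, and the EGFP-only cells provide a matched reference.

Compare 97Q with 25Q, treating each transfection as a replicate. A phasor shift towards free NADH, at roughly 0.4 ns, and away from the longer-lived bound forms would indicate a higher free-to-bound ratio. If 25Q resembles EGFP alone, that shift can be attributed to the expansion and described as consistent with more glycolytic metabolism.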